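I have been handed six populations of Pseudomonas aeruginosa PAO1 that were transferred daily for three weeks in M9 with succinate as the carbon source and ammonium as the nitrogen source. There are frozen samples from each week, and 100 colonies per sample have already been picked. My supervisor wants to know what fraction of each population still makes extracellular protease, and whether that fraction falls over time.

Skim milk plates are the obvious first choice: patch the colonies and count halos. Is there any reason to distrust that here?

Halos mislead when populations have evolved on a protein such as casein and clearing is taken to mean cooperation. Digesting casein takes a secreted aminopeptidase as well as the LasB that clears milk, so rpoS mutants can make normal halos while living off their neighbors. In that setting I would also test growth on N-acetyl-L-glutamate as the sole nitrogen source.

But these populations grew on succinate and ammonium, which cells take up directly. Nothing had to be digested outside the cell, so an rpoS mutant would have had no shared proteolysis to exploit. The question is simply who still secretes protease, and milk answers it.

I will patch onto quarter-strength LB agar with 4% skim milk, include wild-type and lasR controls, and read halos after 18 hours at 37°C. Then I will plot the halo-positive fraction by week, treating the six populations as my replicates.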